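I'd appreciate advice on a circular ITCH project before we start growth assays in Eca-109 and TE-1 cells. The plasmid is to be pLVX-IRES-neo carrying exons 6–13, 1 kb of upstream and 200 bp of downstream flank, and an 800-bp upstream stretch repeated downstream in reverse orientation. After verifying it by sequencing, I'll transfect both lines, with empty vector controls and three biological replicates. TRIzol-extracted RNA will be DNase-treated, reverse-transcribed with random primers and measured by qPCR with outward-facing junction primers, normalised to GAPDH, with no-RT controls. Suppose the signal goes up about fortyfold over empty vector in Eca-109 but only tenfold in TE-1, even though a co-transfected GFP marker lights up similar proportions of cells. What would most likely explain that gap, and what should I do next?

Let's write down what we measure: junction copies per GAPDH, divided by the same quantity in empty-vector cells. That denominator is each line's endogenous circular ITCH. If Eca-109 starts at 1 unit and TE-1 at 4, adding about 39 units to each gives fortyfold and roughly elevenfold. A modest baseline difference, just two qPCR cycles, can therefore produce the whole gap with identical plasmid output.

Now we ask what else could give that junction. The primers detect exon 13 joined to exon 6, whether or not the molecule is closed. Trans-splicing or transcription continuing around the plasmid could create it in linear RNA, and neither DNase nor no-RT controls would exclude that. However, to explain the gap, such products would need to supply about three quarters of the Eca-109 signal while contributing little in TE-1. With the same construct, whose inverted repeats favour back-splicing, that is less likely. Template switching is less persuasive still, because it would have to recreate the precise junction frequently and preferentially in one line. If no circles formed, we would expect the added signal to disappear with RNase R, alongside linear ITCH.

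We should also remember that GFP-positive percentages tell us how many cells received DNA, but not how much each expresses. Differences in plasmid dose, CMV activity or back-splicing could reach severalfold, so these are our next candidates.

Our best first explanation is a higher endogenous baseline in TE-1, and the same qPCR data can test it. We compare empty-vector ΔCt values, then subtract empty-vector from overexpression values on the linear 2^−ΔCt scale, checking that GAPDH per RNA input is comparable. Similar increments would settle it. If baselines match instead, we measure vector-derived neo RNA and GFP intensity to separate expression from circularisation. Before growth assays, we confirm the junction sequence and RNase R resistance in both lines, ideally with a northern blot, and proceed without forcing the fold changes to match.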